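A clarifying spin is meant to ready a protein mixture for chromatography. Yet particles of the immune protein BAFF, mixed with excess soluble receptor, precipitate on ice for unknown reasons. Keeping only the cold supernatant loses nearly all the complex, although warming the pellet recovers it intact.

Flat mounting lays out a retina for counting, but dissection trims variable amounts of its sparsely populated edge. Totals then read low and density high. In both methods, preparation decides which part of the target gets measured.

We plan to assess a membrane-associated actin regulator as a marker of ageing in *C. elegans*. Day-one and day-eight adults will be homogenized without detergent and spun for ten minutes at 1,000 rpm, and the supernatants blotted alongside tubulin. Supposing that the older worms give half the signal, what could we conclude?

Match the parts:

- The cold precipitate corresponds to the debris pellet, which may hold the target.
- Uneven trimming corresponds to a pelleted share that may change with age.
- The remaining retina corresponds to the supernatant.

Only a fall in the supernatant would be established. Even this slow spin can produce an apparent twofold loss between genotypes by redistribution alone, and age might do likewise.

Treat the spin as a fractionation. Boil about 100 worms of each age, uncleared, in 60 µl of SDS sample buffer. From matched homogenates, resuspend each pellet to its supernatant's volume, boil both in sample buffer, and load equal volumes. Claim a decline only if the uncleared total falls.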